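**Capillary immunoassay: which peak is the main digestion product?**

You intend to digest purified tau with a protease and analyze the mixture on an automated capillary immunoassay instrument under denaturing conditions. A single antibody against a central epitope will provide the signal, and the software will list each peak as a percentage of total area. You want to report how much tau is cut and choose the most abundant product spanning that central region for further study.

**What to check:** The area table gives shares of antibody signal, which need not equal shares of molecules. On denaturing blots of purified junctophilin-2 digests, an antibody can give strong bands for some forms and faint bands for others that are plainly present and contain its full epitope. Tau in a capillary will not necessarily behave that way, but if it does, you could misjudge cleavage and pursue the wrong product. Equal loading and unsaturated peaks would not protect you, and the trace could look normal.

**Procedure**

1. Try tenfold steps of protease and select a digest containing both intact tau and its products.

2. Run several dilutions of that digest on the instrument and on a Coomassie-stained gel.

3. Identify the products using mass spectrometry and antibodies to the middle and both ends. Match bands with peaks, and note which forms contain the central epitope.

4. For those forms, divide stain intensity by the mass calculated from sequence. This approximates their relative molar amounts.

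5. Calculate each fragment-to-intact ratio from these amounts and again from peak areas. Where the ratios agree, the raw areas are usable.

6. Where they differ, see whether calibration helps. Divide each peak area by its relative molar amount to obtain a response factor, then divide experimental areas by the corresponding factors.

7. Test the factors against the stain of a fresh digest, since they might hold only for the original sample. Try a different antibody for any product whose peak barely clears baseline.

8. If you later move to lysates, add digest to denatured lysate and confirm that a fragment is detectable before declaring it absent.

**Decision:** Report percent cleavage and select the main product from areas that pass these checks. If they fail, follow each peak only against itself across conditions, and choose your tau product from the mass-corrected stain.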